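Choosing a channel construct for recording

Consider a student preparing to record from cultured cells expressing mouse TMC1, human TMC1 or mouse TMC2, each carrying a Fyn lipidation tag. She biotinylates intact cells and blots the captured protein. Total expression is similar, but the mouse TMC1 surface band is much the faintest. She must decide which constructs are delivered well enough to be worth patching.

Dropping mouse TMC1 would be a mistake. It labels weakly even at the surface, possibly because its extracellular lysines are inaccessible, although this explanation remains untested. Before trusting biotinylation, check each exact construct for exposed lysines and for labeling of a known surface form well above an ER-retained control. Where this fails, measure confocal overlap with a plasma membrane marker: divide marker intensity in pixels above both channels' thresholds by all above-threshold marker intensity. Confirm large differences by blotting isolated plasma membranes against the retained control. Agreement between these two measurements outweighs a faint biotinylation band.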